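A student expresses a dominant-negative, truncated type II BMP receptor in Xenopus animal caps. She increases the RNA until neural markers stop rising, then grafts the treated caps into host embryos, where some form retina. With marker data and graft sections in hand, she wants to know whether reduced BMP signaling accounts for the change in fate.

She should retitrate downward, measuring phospho-Smad2 alongside phospho-Smad1/5/8, and reject doses that lower Smad2 activity.

**1. Why is the marker plateau a poor guide?**

The receptor can inhibit Activin/Nodal–Smad2 even at doses that leave substantial BMP activity. Blocking both encourages retina, inflating BMP's apparent role. Reports conflict, so she must test for this in her own embryos.

**2. How does she pick the dose?**

She blots stage 15 caps, ideally from three clutches, including 100 µM SB431542 to show that Smad2 inhibition is detectable. After confirming stable total Smads, she calculates (treated phospho-Smad/loading) ÷ (control phospho-Smad/loading) for each pathway. She chooses the deepest BMP inhibition with phospho-Smad2 inside the control range, even if blockade is incomplete. Should every effective dose fail, she changes reagent or acknowledges inhibiting both pathways.

**3. What if she only wants retinal tissue?**

Dual blockade is then useful in frog caps. Maintained in adherent human embryonic stem cells, however, it can repress eye-field genes. In other systems, she should compare those genes and retina formation with and without Activin/Nodal inhibition.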